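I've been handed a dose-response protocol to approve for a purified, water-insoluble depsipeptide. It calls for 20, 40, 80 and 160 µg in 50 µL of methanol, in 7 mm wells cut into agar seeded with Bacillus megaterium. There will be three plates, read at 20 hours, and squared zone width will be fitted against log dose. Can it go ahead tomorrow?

The replication looks fine, but the whole series sits at heavy loading of something that barely dissolves. With such materials the output can drop as the input grows, sometimes because they collect into less available forms. I remember that slow-dissolving gel films can release less of a poorly soluble drug when more is loaded as amorphous nanoparticles, probably because it precipitates within them.

My wells span 0.4 to 3.2 mg/mL, and might all be past the peak. I could get a falling line or several blanks, and report a potent compound as feeble.

It isn't ready. I'd have guessed that insolubility meant a plateau, but a hydrophobic peptide's zone can top out near 5 µg and be gone by 50 µg. That is unexplained and known from just one system, so I must find this compound's range myself. Tomorrow I'll run 0.05, 0.5, 5, 50 and 160 µg, each in 50 µL, leaving room for big zones at middle doses. Twofold steps will then fix where inhibition starts and stops. I'll plot every dose, blanks included, and fit the line only where zones are growing.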